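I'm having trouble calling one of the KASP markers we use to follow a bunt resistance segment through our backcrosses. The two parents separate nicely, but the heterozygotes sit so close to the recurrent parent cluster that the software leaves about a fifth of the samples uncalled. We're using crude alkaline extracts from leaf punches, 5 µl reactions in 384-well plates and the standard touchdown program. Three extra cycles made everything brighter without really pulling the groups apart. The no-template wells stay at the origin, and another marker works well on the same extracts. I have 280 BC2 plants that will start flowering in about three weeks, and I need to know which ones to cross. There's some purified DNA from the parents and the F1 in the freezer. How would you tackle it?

I suspect the recurrent allele's primer is outcompeting the donor's or also amplifying a homoeolog, which extra cycles won't fix.

Run the purified parents and F1 beside a dozen troublesome extracts, neat and diluted 1:5 and 1:10. If the purified F1 separates well, dilute or clean up your extracts. If it also crowds the parent, try halving the recurrent allele's primer, if you have the primers separately. Order a genome-specific common primer or another linked marker now as insurance.

You only need to distinguish two classes in BC2, so call them manually against F1 controls on each plate, expecting roughly 1:1. You probably already have around 100 clear carriers, which may be plenty. Confirm your favorites on fresh, purified DNA before crossing and leave the doubtful ones out.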